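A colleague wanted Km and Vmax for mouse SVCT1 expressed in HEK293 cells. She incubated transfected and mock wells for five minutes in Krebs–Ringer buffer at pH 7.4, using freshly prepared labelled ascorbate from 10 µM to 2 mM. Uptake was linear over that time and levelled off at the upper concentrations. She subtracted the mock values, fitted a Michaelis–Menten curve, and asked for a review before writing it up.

Her approach is sound. A millimolar series with SVCT1 needs a different buffer when the substrate is urate, which is hard to dissolve at neutral pH in the amounts required. In that case pH 10 is useful, because brief SVCT1 urate uptake stays about the same there, subject to a check at tracer concentration.

Her substrate is ascorbate, which dissolves readily far above 2 mM, and her curve already reaches its plateau. Nothing is limiting her concentration range. Raising the pH would only speed ascorbate oxidation, and tolerance with urate would not establish tolerance with another substrate.

She should finish as planned. She should express the mock-subtracted rates in pmol per milligram of protein per minute, fit v = Vmax × S/(Km + S) by nonlinear regression, and inspect the residuals for systematic departures. After confirming that Km lies well below her highest concentration, she can report both constants with confidence intervals as ascorbate values at pH 7.4. No further buffer condition is needed.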